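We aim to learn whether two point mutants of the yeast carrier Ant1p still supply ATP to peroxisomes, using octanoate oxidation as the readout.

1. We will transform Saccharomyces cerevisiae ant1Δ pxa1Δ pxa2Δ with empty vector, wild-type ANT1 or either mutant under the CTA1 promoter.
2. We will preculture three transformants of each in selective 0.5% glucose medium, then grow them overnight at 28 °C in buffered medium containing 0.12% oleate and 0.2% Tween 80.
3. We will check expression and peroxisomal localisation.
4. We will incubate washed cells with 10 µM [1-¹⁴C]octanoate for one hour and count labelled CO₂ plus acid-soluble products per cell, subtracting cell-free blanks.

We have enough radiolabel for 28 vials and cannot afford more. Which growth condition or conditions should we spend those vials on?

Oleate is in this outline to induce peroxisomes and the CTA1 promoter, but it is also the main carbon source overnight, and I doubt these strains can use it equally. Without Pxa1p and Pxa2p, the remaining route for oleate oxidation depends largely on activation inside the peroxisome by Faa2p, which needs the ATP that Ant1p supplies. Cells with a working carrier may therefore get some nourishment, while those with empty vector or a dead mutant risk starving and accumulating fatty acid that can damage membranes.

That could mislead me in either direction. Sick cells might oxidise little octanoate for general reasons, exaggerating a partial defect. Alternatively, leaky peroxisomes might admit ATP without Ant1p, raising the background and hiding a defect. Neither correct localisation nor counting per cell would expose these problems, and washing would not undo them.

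Is oleate really likely to hide the answer here, though? Poor nourishment would matter most if I were scoring growth, but I only need one night of induction in buffered medium, and yeast can store surplus fatty acid as neutral lipid. The empty vector and wild-type ANT1 will show the background and the full rescue under that same treatment, including any leakiness or stress.

Oleate could mask transport directly if I were testing a protein that also carries oleoyl-CoA, since that might compete with ATP. But Ant1p is an adenine nucleotide carrier, and supplying ATP during fatty acid oxidation is its normal job. Octanoate enters without the Pxa proteins and needs that ATP for activation, so a working carrier should stand well clear of empty vector. Dropping oleate would weaken induction of both my constructs and the enzymes that generate the signal.

I would spend all 28 vials on the planned oleate condition, with duplicates for three transformants of each of the four constructs and four cell-free blanks.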